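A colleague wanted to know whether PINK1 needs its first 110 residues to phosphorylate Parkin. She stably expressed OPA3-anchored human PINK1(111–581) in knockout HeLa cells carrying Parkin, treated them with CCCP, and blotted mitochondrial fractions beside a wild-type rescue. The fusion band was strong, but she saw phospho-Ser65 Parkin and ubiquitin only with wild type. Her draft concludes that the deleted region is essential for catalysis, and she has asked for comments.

The conclusion does not follow, because the construct changes delivery as well as length. A direct outer membrane anchor can give abundant PINK1 with no detectable substrate phosphorylation, even after depolarization. The likely reason is that it bypasses the TOM complex, where PINK1 is normally activated. The same fragment behind an HSP60, OTC or F1-ATPase beta presequence is expected to respond to CCCP.

The essential addition is therefore an HSP60 fusion of residues 111–581. She should not substitute PINK1's own residues 1–34, which support import of this fragment without activation. She should also sequence both junctions to confirm that everything from Ile111 is present. The predicted helix at 111–135 packs against the C-terminal extension, and trimming it slightly can abolish activation while sparing expression.

She should then express both fusions, wild type and D384A at controlled levels in the knockout cells, and compare vehicle with 10 µM CCCP, starting at three hours. OPA1 cleavage will confirm depolarization, and PINK1 cleavage in vehicle will indicate import. Mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin need separate measurements, each normalized to a mitochondrial loading control and then to depolarized wild type.

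If the HSP60 fusion works while the anchored protein stays abundant, uncleaved and silent, the draft should attribute the loss to targeting. Should a construct accumulate and autophosphorylate normally without modifying ubiquitin, she should suspect substrate recognition. Poor accumulation with both signals missing suggests a catalytic or helix interface defect. Blue native PAGE helps distinguish these, as interface mutants lose more of the roughly 700 kDa PINK1–TOM complex than D384A does.

Finally, she should write "no detectable phosphorylation", since weak activity remains possible. Support for the anchoring effect is limited to one anchor and cell background, and other laboratories' findings vary, including reports of Parkin recruitment. She can check her own system by measuring recruitment and phosphorylation across several expression levels.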